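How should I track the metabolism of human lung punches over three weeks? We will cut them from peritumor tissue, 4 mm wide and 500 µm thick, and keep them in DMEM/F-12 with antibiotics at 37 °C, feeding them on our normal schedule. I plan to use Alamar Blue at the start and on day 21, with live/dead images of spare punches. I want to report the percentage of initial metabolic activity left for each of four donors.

Take a baseline for every punch you will follow, because punches of equal diameter contain different amounts of tissue. Do this after an overnight rest in culture medium.

Three weeks is long enough for a problem in lung slices that are refrigerated in complete TiProtec and rewarmed in it: that solution's iron chelators lower the Alamar Blue reading. Your punches stay warm in ordinary medium and never meet those chelators, so your plan is right as it stands.

Use three punches per donor, one to a well. Give each 445 µL warm phenol-red-free DMEM/F-12 and 5 µL Alamar Blue, and fill blank wells with the same mixture. Incubate on a shaker at 37 °C for 2 h, then measure fluorescence at 560/590 nm. Return the punches to fresh medium and feed them as you normally do.

On day 21, repeat the measurement with the same settings and image your spares. Divide each blank-corrected final value by its blank-corrected baseline, multiply by 100, and report each donor's mean as the percentage of metabolic activity remaining.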